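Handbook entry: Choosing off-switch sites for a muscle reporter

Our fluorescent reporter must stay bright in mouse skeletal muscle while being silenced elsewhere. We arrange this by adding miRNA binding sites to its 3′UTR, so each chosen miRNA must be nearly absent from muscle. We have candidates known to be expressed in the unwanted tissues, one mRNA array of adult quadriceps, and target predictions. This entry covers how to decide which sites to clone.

Use the array only to flag risky candidates, and give no preference to those whose targets are unusually high. Such miRNAs are not detectably scarcer than those whose targets sit at background, so choosing them buys no demonstrated safety.

1. Retain genes called present, or those above the median signal if there are no calls. Silent genes cannot report repression.
2. Assign conserved TargetScan targets by seed family, because members share targets. Require more than 50 expressed targets for a stable comparison, and mark smaller families as untested.
3. Pool all expressed predicted targets as the background, so that targets are compared with other targets.
4. Run one-sided Wilcoxon rank sum and Welch tests for lower log expression, since that is the informative direction. Also divide each family's count of targets below the background median by its count above.
5. Flag families meeting two of three criteria: Wilcoxon p < 0.1, Welch p < 0.1, and a place among a similar number of top ratios. Set these aside, because they may silence the reporter in muscle.
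6. Treat all other tested families as tied. Repression probably stops being measurable well before a miRNA disappears. Elevated target sets also tend to have long, GC-poor 3′UTRs, so their position may reflect the genes themselves. Finding a familiar miRNA from another organ among them does not make the group scarcer.
7. Repeat with random target sets and an independent muscle profile, and compare UTR length and GC content across low, unshifted and high sets. These checks help expose chance and gene composition effects.
8. Measure the remaining candidates, including their family members, by RT-PCR in muscle. Some abundant miRNAs leave no mRNA signature, and purely translational repression is invisible on the array.
9. Clone sites for those measured lowest, then compare the reporter with a version carrying mutated sites. This tests directly whether muscle expression survives.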